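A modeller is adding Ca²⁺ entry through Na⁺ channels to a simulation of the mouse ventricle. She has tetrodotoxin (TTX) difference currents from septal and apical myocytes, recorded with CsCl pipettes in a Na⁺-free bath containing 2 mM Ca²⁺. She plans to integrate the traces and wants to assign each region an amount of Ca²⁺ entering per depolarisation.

**1. Can these integrals be converted into Ca²⁺ entry?**

No. The conversion assumes that Ca²⁺ carries all the charge, but each trace also contains TTX-sensitive Cs⁺ efflux through the same channels. Septal entry would be underestimated. At the apex, efflux can conceal influx entirely, so the model might omit a real pathway.

**2. Which measurements should supply the parameters?**

She needs new recordings with impermeant N-methyl-D-glucamine (NMDG⁺) replacing Cs⁺. The pipette should contain 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, adjusted to pH 7.3 with HCl. Neither solution should contain Cs⁺, K⁺ or Na⁺. For both regions, she should step from a −100 mV holding potential to voltages between −90 and −25 mV, then subtract records taken in at least 10 µM TTX.

**3. How does she then calculate entry?**

After checking that each cell is stable and has no outward difference current, she integrates to obtain the inward charge Q. Entry in moles is |Q|/(2F), where F is Faraday's constant. Dividing by capacitance makes differently sized cells comparable.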